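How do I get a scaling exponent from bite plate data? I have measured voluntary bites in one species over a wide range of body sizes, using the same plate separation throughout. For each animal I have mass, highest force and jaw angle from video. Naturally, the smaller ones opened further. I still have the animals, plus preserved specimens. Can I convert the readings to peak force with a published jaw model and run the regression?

Only if one force-angle curve really fits all your sizes, and a single separation cannot tell you, because angle and mass vary together.

What counts is how far each animal was from its own best angle. If that angle narrows with size, your largest animals could be the most underestimated despite opening least. A common curve could inflate the small animals instead, flattening a slope that needs steepening.

Go back and use several separations within each size class, filming from two views. Standardise the forces for direction and leverage. Use your specimens to model force against angle at each size, and fit the angle of optimal fibre length class by class. Check its relationship with mass before adopting any shared value.

For every bite, calculate f as modelled force at the observed angle divided by that size's modelled maximum. Then regress log(force/f) on log mass.

Support for this size shift is limited to one species, so assume neither its presence nor its sign. Alternatively, measure each individual across enough gapes to capture its peak, and skip the angle model.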